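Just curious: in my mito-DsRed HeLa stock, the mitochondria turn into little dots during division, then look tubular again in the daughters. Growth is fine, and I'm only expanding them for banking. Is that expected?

Yes, that's expected. Mitochondria fragment as cells enter mitosis, largely because mitotic kinases activate the fission protein Drp1. This helps share them between the daughters, where they fuse back into tubules after division. The rounded shape of mitotic HeLa cells makes the dots look even more striking.

With normal growth and tubular networks in the daughters, you can carry on expanding. Freeze them in log phase, at around 70 to 80% confluence, and do the usual mycoplasma test for the bank. It's handy to save an image and note the fraction of DsRed-positive cells now, so you have a reference after thawing.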